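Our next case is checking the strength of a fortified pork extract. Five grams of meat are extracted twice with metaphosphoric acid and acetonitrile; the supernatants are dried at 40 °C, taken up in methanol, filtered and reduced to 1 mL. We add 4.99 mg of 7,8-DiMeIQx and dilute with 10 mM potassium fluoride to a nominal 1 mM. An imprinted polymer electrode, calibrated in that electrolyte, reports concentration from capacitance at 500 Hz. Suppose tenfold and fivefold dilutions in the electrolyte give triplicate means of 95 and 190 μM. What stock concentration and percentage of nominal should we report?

The 7,8-DiMeIQx enters after extraction, drying and filtration, so none of the spike can be lost in those steps, and any native amount is negligible beside milligrams. At about 227 g/mol, 4.99 mg is 22 μmol, requiring roughly 22 mL for 1 mM. Some could remain undissolved or stick to the vessel, but a substantial loss would give readings well below nominal.

At the electrode, methanol, residual acid and meat solutes could alter capacitance relative to clean standards. Methanol is only about 0.5% and 0.9% in the measured dilutions, while precipitation and uptake in methanol leave most protein and much inorganic salt behind. A matrix effect on sensitivity should differ between the two dilutions, yet both give the same stock value. An additive interferent could dilute proportionally and escape that check, but to conceal a large shortfall it would have to coincidentally replace almost exactly the missing signal from a weighed spike.

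The results are 95 μM × 10 and 190 μM × 5, so the stock should be reported as 0.95 mM, or 95% of nominal. This describes the fortified extract and does not measure extraction recovery from pork.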